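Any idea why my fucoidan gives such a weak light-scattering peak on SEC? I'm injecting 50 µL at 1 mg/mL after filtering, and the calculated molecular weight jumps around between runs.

Most likely you're injecting too little. Scattering scales with concentration times molecular weight, and 50 µg of a broad, possibly small fucoidan can leave the fit dominated by noise. Try 100 µL at 3 to 5 mg/mL, dissolved overnight in mobile phase, and back off if the peak distorts.

If that doesn't fix it, check these in order:

1. Material may be lost on the filter or column. Calculate recovery from the RI peak, using a dn/dc of about 0.13 to 0.14 mL/g if you haven't measured it. Below roughly 80%, compare a centrifuged sample with one passed through 0.45 µm PES. Low recovery in both suggests column adsorption, or water and salt in the powder.
2. The eluent may need more salt. Use 0.1 to 0.2 M sodium nitrate to suppress charge effects that distort elution.
3. The scattering baseline may be noisy. Filter the eluent to 0.1 µm, flush overnight and inject a blank to check for shed particles.
4. Aggregates may be skewing the result. Look for an early scattering peak with almost no RI signal, and keep integration limits consistent.
5. A purchased powder may contain little fucoidan. Small molecules such as mannitol barely scatter, and a plausible calculated molecular weight doesn't rule them out. Unless the lot is already verified, look for the FTIR sulfate band at 1210 to 1260 cm⁻¹ and confirm with sugar and sulfur analysis.

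The quickest instrument check is a pullulan standard or BSA. If that behaves, your recovery is good and fucose and sulfate are confirmed, the fucoidan is probably just small, and more mass is the answer.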